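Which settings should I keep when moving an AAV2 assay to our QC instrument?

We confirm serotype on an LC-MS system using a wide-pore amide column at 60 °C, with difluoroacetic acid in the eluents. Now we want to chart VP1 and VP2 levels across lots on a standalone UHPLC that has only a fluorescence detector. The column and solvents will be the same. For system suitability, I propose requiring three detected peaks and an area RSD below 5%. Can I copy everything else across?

Change the oven to about 25 °C. Your identity assay tolerates heat because a mass spectrometer recognizes coeluting proteins by their masses. A fluorescence detector depends entirely on the column to tell them apart. Hot amide-HILIC retains them less strongly, and VP1 signal ends up in the VP2 window. Your chart could show roughly half the VP1:VP2 ratio that a resolved run would give, with VP2 wrongly on top.

Both of your suitability criteria can pass while this happens. Add a requirement for VP1/VP2 resolution, aiming for nearly baseline separation.

With a 2.1 × 150 mm column and 0.1% difluoroacetic acid, try loading at 85% acetonitrile and eluting from 64.5% to 58.5% over 21 minutes at 0.1 mL/min. Reset your retention windows, since everything will arrive later.

This temperature hasn't been widely verified, so inject one lot at 25, 45 and 60 °C and inspect resolution, recovery and carryover before locking the procedure. Send an aliquot to your LC-MS for comparison as well. Without either good separation or that independent check, chart only the total of VP1 and VP2.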